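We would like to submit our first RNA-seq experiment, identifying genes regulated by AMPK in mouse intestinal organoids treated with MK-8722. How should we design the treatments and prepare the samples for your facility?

We'd suggest vehicle versus MK-8722 at two times, about 6 and 24 hours, using four independent organoid lines, ideally from separate mice. That makes 16 samples, with the early time favouring primary responses and the later one capturing downstream changes. If money is tight, drop a time point before dropping replicates. Wells from the same culture should be pooled, as they aren't biological replicates.

First run a small pilot with 0.1, 0.3, 1, 3 and 10 µM, blotting for phospho-ACC Ser79 and phospho-AMPK Thr172 at one hour and checking both signals and viability at 24 hours. Choose the lowest dose giving strong phospho-ACC with Thr172 near baseline, probably around 1 µM. Higher doses can impair mitochondria without killing cells, which could add energy-stress genes to your list. The window may differ in organoids, so include phenformin as a stress control in the pilot. Rising Thr172 suggests stress without proving it, so check oxygen consumption if it rises at the dose you need.

If you have AMPK α1/α2 knockout organoids, include them with and without drug, since that establishes AMPK dependence, though it can't separate direct activation from activation through stress. Otherwise, describe the hits as MK-8722-responsive and validate the key ones genetically later.

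Treat around day 3 or 4 after splitting, keeping density, matrix lot and medium batch consistent. Feed the day before, then add drug into the existing medium, with DMSO matched at 0.1% or less. Each line needs its own vehicle at each time, processed alongside the treated wells.

Two or three domes per sample usually suffice, but check the yield in your pilot. Remove the medium and lyse the domes directly in 1 mL TRIzol, because lengthy matrix recovery can activate AMPK and alter expression. Freeze at minus 80°C, then extract with column cleanup and DNase treatment, keeping each treated sample in the same batch as its control.

Aim for at least 500 ng RNA at 25 ng/µL or more by fluorometry, with a RIN of 8 or above, and confirm submission requirements before harvesting. Send it on dry ice with a sheet listing mouse, passage, treatment, time and extraction batch. Stranded poly(A) libraries at 25 to 30 million reads each suit this question, while degraded RNA is better handled by ribosomal depletion. Include organoid line in the analysis model so that differences between mice don't obscure the response.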